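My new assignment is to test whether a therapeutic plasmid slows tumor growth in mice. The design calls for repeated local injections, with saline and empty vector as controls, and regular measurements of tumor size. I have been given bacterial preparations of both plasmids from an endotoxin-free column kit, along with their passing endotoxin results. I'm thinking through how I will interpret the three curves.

Each plasmid curve will reflect the DNA plus whatever accompanied it out of the bacteria. Immunostimulants invisible to endotoxin testing can make empty vector look active, mimicking a CpG effect. I'll therefore put both plasmids through three Triton X-114 extractions: add 0.03 volumes of equilibrated detergent, mix, chill, warm to 37°C, spin at room temperature, and save the upper layer. Then I'll precipitate the DNA. Since evidence is sparse, I'll pilot saline against vector before and after cleanup. Only slowing that survives extraction should send me after the sequence.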